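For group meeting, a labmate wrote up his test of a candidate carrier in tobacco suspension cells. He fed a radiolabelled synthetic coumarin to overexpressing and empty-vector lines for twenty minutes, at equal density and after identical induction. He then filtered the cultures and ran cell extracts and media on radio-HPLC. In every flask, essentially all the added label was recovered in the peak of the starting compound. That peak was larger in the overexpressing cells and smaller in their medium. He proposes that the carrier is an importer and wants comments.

The usual approach is to read more compound inside the cells as import, and its weakness is that it overlooks whatever the cells have converted. When a phenolic is rapidly glycosylated, most of the cellular stock may be conjugates. An exporter can shrink that stock while the free compound rises, so the parent alone can point the wrong way. One then has to count the conjugates as well, inside and outside the cells.

Here, essentially all the label was recovered as starting compound. Any conjugate would have carried label out of that peak, so metabolism was negligible over these twenty minutes. His parent measurements are already the totals, and he can finish the analysis in the ordinary way.

1. Convert each peak to moles using the specific activity, and scale for the share of the sample injected. This gives the amount per flask in the cells, C, and in the medium, M.
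2. Tabulate recovery as (C + M)/amount added. His nearly complete recovery shows that unequal losses do not explain the difference between lines.
3. Calculate the retained fraction, C/(C + M), for each flask.
4. Compare that fraction between overexpressing and empty-vector lines, showing the variation among independent cultures. Density and induction were matched, so the comparison is fair.
5. Assign the direction. Higher retention with less left in the medium supports net import, and that is the pattern he has.

His reading is sound, and he needs neither a hydrolysis step nor glycoside standards. The write-up can say that expressing the carrier increases net import of this coumarin under the conditions tested. Including a representative radio-HPLC trace will let readers see that the compound stayed intact.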